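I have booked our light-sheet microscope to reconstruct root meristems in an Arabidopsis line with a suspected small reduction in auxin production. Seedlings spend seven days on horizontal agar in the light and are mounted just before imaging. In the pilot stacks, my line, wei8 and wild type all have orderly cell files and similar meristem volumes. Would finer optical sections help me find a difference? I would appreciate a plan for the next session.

Change how you raise the seedlings first. Horizontal plates keep weak auxin deficiency inconspicuous, leaving little for finer sections to find.

Grow all three genotypes together on upright plates, giving three days of darkness followed by four of uninterrupted light. Photograph root direction before mounting, then record meristem size and the fraction degenerated. Even wei8 alone should now show strong gravitropic defects and meristem breakdown reminiscent of wei8 tar2.

Support beyond wei8 is thin, and your line may behave differently. Interpret it only after confirming that wei8 clearly differs from wild type.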